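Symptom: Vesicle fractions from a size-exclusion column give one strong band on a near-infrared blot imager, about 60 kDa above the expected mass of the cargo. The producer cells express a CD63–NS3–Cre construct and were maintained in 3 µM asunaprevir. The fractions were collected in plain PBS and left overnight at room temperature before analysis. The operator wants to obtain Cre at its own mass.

**Cause:** The band is probably uncleaved fusion. Cargo loaded under asunaprevir stays tethered after purification, and up to 72 hours at 22 or 37°C adds no appreciable cleavage. Drug-free vesicles also stop cleaving once isolated, for reasons still unproven.

**Remedy:** Repeat production without asunaprevir. Cleavage appears slow enough to allow loading as well as release. Purify cold and skip the overnight incubation.

**Check:** Run both batches together and calculate free/(free + fusion). Expect some fusion to remain. Evidence is limited, so confirm the improvement with your own column fractions.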